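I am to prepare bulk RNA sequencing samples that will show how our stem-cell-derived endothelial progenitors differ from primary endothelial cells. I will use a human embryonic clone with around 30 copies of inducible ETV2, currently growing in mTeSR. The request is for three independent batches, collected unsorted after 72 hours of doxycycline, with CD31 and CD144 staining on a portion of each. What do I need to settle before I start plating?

Most people would just put doxycycline into the mTeSR. That could leave roughly a fifth of my cells outside the CD31+CD144+ gate. Bulk sequencing pools everything, so I might mistake their transcripts for signs of immature endothelium.

I will induce in plain DMEM/F12 instead, where high-copy clones exceed 95%. I must not grab Advanced DMEM/F12 by mistake, as it contains insulin, and insulin added to the plain medium brings purity down. I will also skip ITS and standard B-27 to be cautious.

For each batch, I will put 2 million single cells per well onto Matrigel in a six-well plate, in mTeSR with 10 µM Y-27632. Once they are nearly confluent at 24 hours, I will rinse and start daily feeds of the plain medium with only 1 µg/mL doxycycline added.

I expect to lose cells. Normally I would expand afterwards, but that would change the requested time point. I will therefore seed extra wells, pool them after Accutase at 72 hours, stain a portion and lyse the rest.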